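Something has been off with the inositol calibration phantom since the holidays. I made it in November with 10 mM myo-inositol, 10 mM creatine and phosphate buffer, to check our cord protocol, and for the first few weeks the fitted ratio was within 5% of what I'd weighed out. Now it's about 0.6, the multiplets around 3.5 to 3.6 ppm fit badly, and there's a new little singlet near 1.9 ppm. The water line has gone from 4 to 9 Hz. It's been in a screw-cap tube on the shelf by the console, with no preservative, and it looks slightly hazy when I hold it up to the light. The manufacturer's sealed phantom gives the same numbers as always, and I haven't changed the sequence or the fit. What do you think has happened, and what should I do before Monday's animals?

Microbes have almost certainly grown in it and consumed inositol. The haze fits, the 1.9 ppm singlet is probably acetate, and the normal sealed phantom clears the scanner. Discard it and remake it before Monday:

1. Dissolve 10 mM each of myo-inositol and creatine in fresh phosphate buffer at pH 7.2, allowing for the water if using creatine monohydrate.
2. Add 0.05% sodium azide, which is toxic and must stay away from acids and drains.
3. Filter at 0.2 µm into a new sterile tube, avoiding bubbles. Without azide, freeze single-use aliquots.
4. Refrigerate it, but scan at room temperature, expecting about 4 Hz and a ratio within 5%.

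If time runs out, go ahead with the animals after checking the sealed phantom, and redo any calibration based on the spoiled tube.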